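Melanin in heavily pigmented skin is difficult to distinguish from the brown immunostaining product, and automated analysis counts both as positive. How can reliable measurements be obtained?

The most reliable fix is to replace brown DAB with a chromogen of a different colour. I'd use an alkaline phosphatase polymer system with a red substrate, such as Fast Red or Vector Red, and a light haematoxylin counterstain. Retitrate the antibody and check the mounting instructions, because some red products dissolve in alcohol or xylene. Colour deconvolution can then separate label from pigment, which it cannot do dependably with DAB and melanin.

In QuPath or Fiji, set the stain vectors from your own slides, using red alone, haematoxylin alone and unstained pigmented skin. Keep illumination, white balance and thresholds constant. Run the analysis on a no-primary control from your darkest specimen, where it should find almost nothing, then compare it with blinded manual counts in 10 to 20 fields spanning the range of pigmentation.

If the slides are already stained with DAB, remove the coverslips and counterstain with Azure B. This turns melanin blue-green while DAB stays brown, although you should check that the software does not now count pigment as nuclei. If you only have images, measure pigment in the matching region of an adjacent negative control and subtract it. That gives an approximate correction for stained area, but not for individual cells.

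Where melanin is dense enough to hide the cells, bleach before staining. A reasonable starting point is 3% hydrogen peroxide in phosphate buffer at 55 to 60°C, checked every 15 minutes or so until the pigment fades. Bleaching can damage epitopes and lift sections, so use charged slides and compare bleached and unbleached positive controls for each antibody. Far-red immunofluorescence is another option, particularly for multiple markers, though heavy pigment still absorbs some signal.

If your target is dermal, simply excluding the epidermis and follicles removes most of the interference, leaving melanophages as the main false positives. Whichever method you choose, apply it to pale and dark samples alike.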